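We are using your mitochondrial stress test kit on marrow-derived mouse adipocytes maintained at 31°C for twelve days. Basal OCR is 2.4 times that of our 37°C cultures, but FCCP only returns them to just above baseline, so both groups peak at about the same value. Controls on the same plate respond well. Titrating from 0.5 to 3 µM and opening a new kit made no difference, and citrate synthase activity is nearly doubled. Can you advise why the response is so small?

If you assay at 37°C, temperature is the likeliest cause. Warming seems to push cool-adapted adipocytes close to their ceiling, masking a higher maximum. Your controls and titration clear the FCCP, and doubled citrate synthase suggests capacity you aren't seeing. I'd check these in order.

1. Run both groups at 31°C and at 37°C, equilibrating for about 90 minutes at assay temperature without CO2 and retitrating FCCP. A higher maximum than controls only at 31°C indicates masking. Until then, leave capacity and reserve unresolved.
2. Oxygen may be running out in the measurement chamber. Open the O2 level traces from your existing runs. If they fall very low or flatten after FCCP, shorten measurements to two minutes, lengthen mixing and use about half as many cells. Adipocytes need confluence to differentiate, so you may have to replate partway through differentiation.
3. Oligomycin may be suppressing the maximum, since ATP depletion can limit fuel activation in highly active cells. Inject medium instead in parallel wells, and use those for maximal respiration if they rise higher.
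4. Fuel may be limiting. Supply 10 mM glucose, 2 mM glutamine and 1 mM pyruvate, then test 5 mM pyruvate or palmitate-BSA with carnitine. Retitrate FCCP if you add BSA, which binds it.

Also look at your oligomycin response. A small drop means the cells are already largely uncoupled, leaving FCCP little to add.

If nothing lifts the peak above controls, permeabilize the cells and measure with ADP plus pyruvate/malate or succinate/rotenone. Higher capacity there points to restricted fuel delivery, while equal capacity at both temperatures, with adequate oxygen, suggests the small reserve is real.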